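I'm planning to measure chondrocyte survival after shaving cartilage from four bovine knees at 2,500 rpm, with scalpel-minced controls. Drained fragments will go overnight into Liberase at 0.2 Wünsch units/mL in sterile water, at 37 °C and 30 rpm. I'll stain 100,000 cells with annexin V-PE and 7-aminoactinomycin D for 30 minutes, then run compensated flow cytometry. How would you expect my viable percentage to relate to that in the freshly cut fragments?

I first want to know what the cells are sitting in overnight. As written, it is enzyme in sterile water, and Liberase supplies very little solute. Chondrocytes normally live at roughly 350 to 450 mOsm. If I put a gram of drained cartilage into 10 mL, its own salts bring the bath to only about 20 to 40 mOsm.

Could the cells cope? Salt diffuses out of millimetre fragments within minutes to tens of minutes, and water crosses cell membranes in seconds. Volume regulation can handle a modest dilution, but not a roughly tenfold one. The matrix may restrain swelling at first, but the enzyme removes that support, leaving many hours without adequate salt, buffer or glucose. I expect most cells to rupture or become permeable, in the scalpel controls too.

I also wonder which cells reach the cytometer. Those destroyed by cutting can disintegrate during digestion and disappear as debris, which would inflate viability in an isotonic digest. Here, osmotic killing should overwhelm that bias. A gram might contain roughly ten million or more cells, but recovering 100,000 intact ones could still be difficult.

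So I expect your viable percentage to be far below that of the fresh fragments, probably near zero in both groups, and uninformative about shaving. Use water only to reconstitute the enzyme stock, then dilute it in an isotonic, calcium-containing medium such as DMEM/F-12. Record viable cells per gram, and assess survival at cutting by calcein and ethidium staining of fresh fragments.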